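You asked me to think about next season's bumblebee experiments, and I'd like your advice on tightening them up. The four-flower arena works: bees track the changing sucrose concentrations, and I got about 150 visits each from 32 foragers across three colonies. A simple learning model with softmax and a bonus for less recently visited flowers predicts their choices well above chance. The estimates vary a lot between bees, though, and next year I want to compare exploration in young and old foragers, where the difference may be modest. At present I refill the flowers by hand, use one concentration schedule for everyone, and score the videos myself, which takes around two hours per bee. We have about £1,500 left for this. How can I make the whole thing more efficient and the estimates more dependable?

I'd automate the scoring first, because those 64 hours would be better spent testing more bees. A fixed overhead camera with motion detection at each flower should do for one forager at a time, for roughly £200 with a Raspberry Pi. Try it on your scored videos first. Infrared beam sensors are better if hovering gets mistaken for feeding.

Put about £500 towards refilling with home-built syringe pumps, remembering that changing concentration needs separate lines or flushing. If that gets fiddly, swap in clean, preloaded flowers, which also removes scent marks. Spend most of the rest on colonies, ideally six or more, with both ages in each. Tag bees at emergence, interleave testing, and record body size and foraging experience, since experience can masquerade as age.

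Use three or four matched schedules, balanced across ages with flower positions rotated, so the result doesn't depend on one sequence.

Some of the spread between bees will be estimation noise, so fit them hierarchically with age and colony effects. Include flower distance and recent choice history, because habitual routes can distort your recency bonus. Check on your current data whether a decaying trace of all past visits predicts better than the last visit alone. If so, let both its weight and its update rate vary with age, since a difference in habit could hide or mimic one in exploration.

Before buying anything, simulate a modest age difference from your current fits and see whether extra bees or extra visits help more. I'd provisionally plan on 30 to 40 bees per age group, and retest about ten the next day to see how repeatable the estimates are.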